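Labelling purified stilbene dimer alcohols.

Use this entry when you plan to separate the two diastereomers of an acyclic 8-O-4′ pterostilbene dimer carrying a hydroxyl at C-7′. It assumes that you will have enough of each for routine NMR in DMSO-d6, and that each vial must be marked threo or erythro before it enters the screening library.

1. Disregard J(7′,8′) in DMSO-d6, because both isomers give about 6–7 Hz.
2. Acquire and reference both carbon spectra identically, because C-7′ and C-8′ differ between isomers by only about 0.5–1 ppm.
3. Mark the isomer that is downfield at both carbons threo, following published practice.
4. Cross-check the couplings in acetone-d6, which separates the resveratrol-derived alcohols and might separate yours. Keep the labels if threo's is larger. An equal or smaller value should change your mind about finalizing them, so write "tentative" and seek a standard or crystal structure.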